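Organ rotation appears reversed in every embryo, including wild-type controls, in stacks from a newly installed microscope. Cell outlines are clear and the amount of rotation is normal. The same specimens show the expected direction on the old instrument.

The new system is almost certainly giving you a mirror image, most likely because its z order is opposite to what your software assumes. Reversing any one axis changes handedness while preserving sharpness and the amount of rotation.

Check these in order:

1. The z direction may be reversed. Upright and inverted stands, or stage and objective focus drives, can use opposite conventions. See whether slice one is nearest the coverslip on each instrument. If they differ, reverse the acquisition direction or use Image > Stacks > Tools > Reverse in Fiji.
2. The image may be mirrored in x or y by the camera port, scan direction or a software setting. Image the lettering on a stage micrometer on both instruments, with the coverslip facing the objective. If one image is mirrored relative to the other, change the setting or flip that axis. A simple 90 or 180 degree rotation does not affect handedness.
3. The import or export may reorder the data. Open the same stack in the manufacturer's software and your analysis program. If they disagree, import the native file through Bio-Formats and check the slice order again.

If the answer is still unclear, image one fixed, asymmetric specimen on both systems without remounting it, and compare landmarks slice by slice. A mirror in x or y shows in individual planes, whereas a z reversal gives matching planes in the opposite order. Identify the actual axis before correcting it, since flipping the wrong one restores handedness but leaves the specimen turned over relative to its real position.

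Your existing stacks should be fully usable. Keep the originals, apply the correction to copies with one macro, and label them so nobody flips them twice. Save the verified settings as the default, and keep the reference slide for checks after servicing or software updates. Tell the facility manager too, because other users may have mirrored data without noticing.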